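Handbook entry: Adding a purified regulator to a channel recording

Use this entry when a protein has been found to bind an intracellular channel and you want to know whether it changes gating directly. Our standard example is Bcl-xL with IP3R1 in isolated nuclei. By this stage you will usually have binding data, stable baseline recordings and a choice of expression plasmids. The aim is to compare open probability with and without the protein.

1. Express the whole protein, residues 1–233 for human Bcl-xL. Deleting the hydrophobic C-terminal anchor eases purification but can abolish inhibition. Purified Bcl-2 tolerates that deletion, so relatives are no guide. Put His6 at the N terminus to leave the anchor free, and check the construct behind any published result you rely on.

2. Verify the tail by intact mass or isoelectric focusing. E. coli can clip it, and neither the tag nor routine SDS-PAGE will warn you. If it is clipped, purify from inclusion bodies or use cell-free synthesis with nanodiscs.

3. Demonstrate activity on membranes, because a truncation can be helical, more heat-stable and still inactive at working doses. Titrate 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim. Divide release by that without Bcl-xL. Expect good protein to halve it at tens of nanomolar. Try 5–10 µM before declaring a truncation wholly inactive.

4. Choose submaximal activation from your baselines, since saturating IP3 can hide inhibition. Start with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP, aiming for channels open about a quarter of the time. Also use 100 nM IP3 to look for sensitization.

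5. Record with 0.1, 0.3 and 1 µM full-length protein, alongside vehicle and the truncation. Purified anchorless Bcl-2 is the positive control, although it is unsuitable for expression experiments in cells. If only truncated Bcl-xL fails, your assay requires the anchor.

6. Test specificity with full-length K87D Bcl-xL, which should leave gating near baseline. This mutant is less stable and severalfold weaker against Bax, so first confirm that it still protects liposomes.

The channel evidence is thin, and reports of sensitization remain unreconciled, so run these controls yourself. How the anchor acts, and whether channel regulation needs it in cells, is unproven. Truncations remain useful for soluble binding and structural work.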